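Concentrated, desalted diatom medium can contain a sugar polymer, a mannan, and still give no signal with the enzymes that detect it. I read that other polymers concentrated alongside it possibly block them, and that chromatography restores detection.

My other reading concerned immune peptides prepared for mass spectrometry. Routine desalting lets detergents and polymers through, which probably suppress ionization and help explain why fewer peptides are identified. Both measurements seem to suffer from the target's travelling companions.

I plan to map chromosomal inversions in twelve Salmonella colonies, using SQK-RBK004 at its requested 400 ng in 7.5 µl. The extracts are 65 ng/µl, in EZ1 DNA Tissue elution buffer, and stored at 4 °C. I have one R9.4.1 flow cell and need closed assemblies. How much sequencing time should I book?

Any booking assumes a normal library, but I'd be filling an enzyme reaction mostly with leftover liquid, which can suppress the reaction as it delivers the target. My 6.2 µl of eluate corresponds to the medium, and the transposase to the detecting enzymes. Reads could arrive too slowly for any ordinary schedule.

Unlike those cases, mine needn't involve purification. EZ1 buffer is reported to inhibit above 2 µl, with azide the suspect, and roughly 125 ng can close a chromosome. I'll use 2 µl plus 5.5 µl of water, giving 130 ng, book a normal run, and stop once every barcode reaches 50×.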